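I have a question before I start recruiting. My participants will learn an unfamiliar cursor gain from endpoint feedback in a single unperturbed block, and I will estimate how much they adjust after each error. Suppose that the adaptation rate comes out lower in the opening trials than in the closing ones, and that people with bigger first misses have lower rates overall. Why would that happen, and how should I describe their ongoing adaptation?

Most people would first fit the whole session and call those with low rates weak adapters. That mixes two phases, because rates in this task are lower early than late.

Part of the reason is arithmetic. The rate, −b1 in e[t+1] − e[t] = b0 + b1·e[t], is approximately one minus the lag-one autocorrelation of signed error. A string of decaying errors on one side of the target lowers it in any system. What people are doing during that phase is less certain. Learning the mapping is the likely explanation, and a misjudged initial gain does shift a simulated learner's overall rate. However, people may also change strategy with practice.

You can proceed without settling that. Preset a conservative cutoff, confirm from each person's plot that learning clearly ends before it, and fit only the later trials. If errors still drift, try more trials first. Refit repeated shuffles of the late errors too, since noise alone gives about one, and claim no correction within that range.

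Compare participants on their late rates, and analyse early trials separately if acquisition interests you.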